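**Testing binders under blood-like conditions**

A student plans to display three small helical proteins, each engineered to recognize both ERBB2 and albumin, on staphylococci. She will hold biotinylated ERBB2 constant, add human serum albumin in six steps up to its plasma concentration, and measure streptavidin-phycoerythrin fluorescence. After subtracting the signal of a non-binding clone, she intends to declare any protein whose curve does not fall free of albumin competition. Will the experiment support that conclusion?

It will not, because it assumes that the curve would be flat without competition. In this assay, near-physiological albumin raises the signal of proteins that keep binding ERBB2. A candidate could lose some binding to competition and still give a level or climbing curve. Subtraction cannot help, since the rise depends on target binding and the non-binder stays at background.

She should add a reference, an unrelated protein that binds ERBB2 but not albumin. It belongs beside the candidates and the non-binder at every step from 0 to 600 µM albumin, including 300 µM, with ERBB2 fixed.

The controls are read first. A rise in the reference alone means that the baseline is shifting. A rise in both suggests nonspecific staining, and a falling reference suggests interference with the target or detection. Dividing by the reference is no correction, as two binders need not rise in equal proportion.

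Where a candidate falls while the reference holds or climbs, she should report likely competition. Where both climb, she should report retained binding without excluding weak competition.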